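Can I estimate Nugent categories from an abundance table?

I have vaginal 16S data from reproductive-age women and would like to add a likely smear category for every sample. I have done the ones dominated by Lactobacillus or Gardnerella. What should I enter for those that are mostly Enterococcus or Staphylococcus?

Enter 0–3 as the likeliest category. The scoring rules suggest 4–6, because absent lactobacilli earn four points and cocci earn none, but real smears from these communities most often score low. A small Lactobacillus read fraction does not reliably raise a score based on cell counts.

Group provisionally by dominant taxon, keeping these two genera separate, and check each group against blinded smear scores wherever slides exist. The evidence comes from rare communities in nonpregnant US women, so allow for higher individual scores. A low result does not demonstrate Lactobacillus dominance or health.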